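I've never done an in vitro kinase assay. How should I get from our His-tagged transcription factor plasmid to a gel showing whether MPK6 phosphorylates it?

Express it in BL21(DE3) with 0.2 mM IPTG overnight at 18 °C, purify on nickel resin, and desalt into phosphate-free, EDTA-free buffer. Buy active MPK6 or activate it with constitutively active MKK4 or MKK5, since it is weak alone.

Mix 1 to 2 µg substrate with 100 ng kinase in 20 µl of 25 mM Tris pH 7.5, 10 mM MgCl2, 1 mM DTT and 200 µM ATP. After 30 minutes at 30 °C, boil in sample buffer. Include no-kinase, no-ATP and, if used, MKK-only controls.

Run an 8% gel with 50 µM Phos-tag and 100 µM MnCl2, stain with Coomassie, and look for a slower band. Count only the increase over the no-kinase lane, since E. coli can phosphorylate the substrate. If that lane has a shift that phosphatase removes, dephosphorylate and repurify the prep. If nothing shifts, radiolabelled ATP is more sensitive, with myelin basic protein as your positive control.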